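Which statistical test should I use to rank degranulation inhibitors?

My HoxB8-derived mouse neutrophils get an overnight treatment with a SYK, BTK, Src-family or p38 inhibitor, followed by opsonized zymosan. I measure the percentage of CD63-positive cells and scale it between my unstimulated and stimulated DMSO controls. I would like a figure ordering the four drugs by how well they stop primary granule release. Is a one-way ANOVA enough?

Your four drugs hit different signaling steps, and the only thing you have measured is a membrane marker. No test on those numbers can establish an order for release. CD63 rides on vesicles besides primary granules, so a drug can shut off myeloperoxidase (MPO) secretion while CD63 positivity falls by only about half. With another target, the two may fall together. Overnight kinase inhibition may also lower resting CD63, which your scaling would mistake for a blocked response.

I would redo it this way:

1. Try out the zymosan dose first. MPO may rise just twofold, so let the scatter determine how many repeats you need.
2. Plate each drug and DMSO with and without zymosan, matching cell numbers and exposure times.
3. After stimulation, chill and centrifuge. Freeze the supernatants at −80°C with protease inhibitors.
4. Run an MPO ELISA, starting around 1:30 to 1:50 and adjusting to stay on the standard curve.
5. Stain the unpermeabilized cells for viability, Ly6G and CD63, recording intensity and percent positive. Exclude toxic treatments, since dying cells spill MPO.
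6. For each readout in each experiment, compute percent inhibition as 100 × [1 − (drug with zymosan − drug alone) / (DMSO with zymosan − DMSO alone)].
7. Order the drugs by mean MPO inhibition over at least three independent experiments. Show CD63 next to it, and call differences within noise ties.

Also report each drug's resting CD63 relative to DMSO and the fold rise over its own baseline. If baselines differ, stain permeabilized cells for total CD63. Because zymosan is a particle, check whether the drugs prevent its uptake.

Where the readouts conflict, trust the cargo, ideally backed by elastase. The evidence for the mismatch is narrow, and baseline shifts are known mainly from knockouts, so don't use "half" as a correction factor. Your paired measurements will show what these drugs do.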